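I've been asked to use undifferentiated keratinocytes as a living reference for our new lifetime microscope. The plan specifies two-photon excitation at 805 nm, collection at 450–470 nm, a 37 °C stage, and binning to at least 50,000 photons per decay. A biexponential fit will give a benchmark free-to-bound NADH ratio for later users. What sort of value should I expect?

Most people would worry about having too few photons for two exponentials, but 50,000 is ample. I'm less sure where those photons will come from, since we are naming a single molecule as the source of a whole cell's light. A detector pools everything within its band, so an abundant structural material can swell the figure for something else. I remember this from Raman spectra of bone, where a shoulder from the organic matrix gets integrated with phosphate and exaggerates the mineral.

The structural material in my cells is keratin. It emits blue light, lies over the mitochondria in images, and decays in about 1.5 ns. At 805 nm I should therefore expect a mean lifetime near 1.5 ns and a free-to-bound ratio that is too low, by an unknown factor. Everyone using the benchmark would inherit that error.

Clean residuals won't warn me, because the model readily accepts keratin as bound NADH. Its interference takes off at about 780 nm, so I'll ask to move the protocol to 730 nm, where I expect a mean nearer 1 ns. Before fixing that setting, I'll step from 725 to 810 nm with NADH, keratin, their mixture, our cells and fibroblasts. I'll use keratin 5 silencing to look for remaining interference, and record the benchmark as an apparent ratio at that wavelength.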